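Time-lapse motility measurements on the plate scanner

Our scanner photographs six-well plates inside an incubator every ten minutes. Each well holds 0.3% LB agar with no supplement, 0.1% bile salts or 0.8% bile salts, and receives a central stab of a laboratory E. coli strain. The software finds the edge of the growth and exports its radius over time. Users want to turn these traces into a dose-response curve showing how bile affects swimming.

Check the gels before interpreting the traces. Bile salts can soften 0.3% agar even at 0.1%, so a faster front may reflect lower resistance. Frequent imaging cannot remove this bias, and a non-motile control may stay put in either gel. The evidence is qualitative and limited to one bile preparation, so these steps are precautions and there is no correction factor.

1. **Compare sterile gels.** Prepare each bile dose with 3.0, 3.5, 4.0 and 4.5 g agar per litre, alongside bile-free 0.3% agar. At scanning temperature, measure how far identical small beads sink in a fixed time. If bile leaves firmness unchanged, no adjustment is needed.
2. **Select the closest firmness match for each dose.** Never match by halo size, because that would erase the effect you want to measure.
3. **Scan neighbouring agar concentrations too, with and without bile.** Equally firm gels can still have different pores.
4. **Include pre-exposed cells.** Grow cultures to mid-log phase with and without bile, wash gently, and immediately inoculate identical bile-free wells. All cells then face the same gel. Use early frames, because the response may fade once bile is removed. Finding no difference does not exclude an effect during exposure.
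5. **Film cells grown and kept in broth at each dose.** Compare the motile fraction and speed, calculated as path length divided by time. Give this the most weight, because it maintains exposure without any gel.
6. **Plot expansion rate against firmness.** If all doses fall on one curve, softening could explain the trend. Separation at comparable firmness supports a biological effect, especially when growth rates are similar and the films agree.

For old runs made at a single agar concentration, report a change in spreading with its cause unresolved. Softening could account for an entire increase or conceal a decrease.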